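Peat pots suspended 1–2 cm above a hydroponic solution can be very wet without touching it. With chrysanthemums, expect about a fifth of pots to exceed 70% water by volume, with three or more roots clinging together across the gap. Expect another fifth to hold under 30% just after transplanting. Roots take several days to cross the gap. Assuming that suspended peat stays dry, or reporting one mean, hides this spread. Your best bet is to treat pots with root bundles as wet and measure them separately.

The wet and dry figures are not a like-for-like comparison, because root contact alone or time since transplanting could also explain the difference. The likely reason for the wetness is wicking along the bundles. Surface tension pulls wet roots together, and narrow channels lift water. Capillary rise in a fully wettable channel is roughly h = 15/r, with height and radius in millimetres, so a radius of 0.5 mm lifts water 30 mm.

Record the gap and pot height, then inspect the roots in place, because lifting them can create bundles. Classify pots as having no roots in the solution, separate roots, or a continuous wet bundle. Do not assume that pots with separate roots are dry.

Sample spare pots from each class soon after transplanting and again after establishment. Water content in percent is 100 × grams lost on oven drying / pot volume in cubic centimetres. A crop can yield well on average and still be uneven, so compare plant weights between classes to see whether uneven wetting goes with uneven growth.

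If you need to claim that bundles cause the wetting, match bundled pots for age, gap and moisture, hold the roots apart but still immersed in a random half, and probe moisture for several days. If those pots dry relative to the undisturbed ones, that points to the bundles.

This pattern is known for chrysanthemum 'Euro' in 5 cm compressed peat cubes above a stirred solution at 75–95% relative humidity. The proportions are rough bench experience and do not tell you how long a pot stays wet. Check before relying on them with other crops, other peats, wider gaps or drier air. It is still right to expect drying where no roots, splash or watering bring moisture to the pot.

By default, classify pots by their root connection, measure moisture in each class, and report each class's frequency and water content with the time since transplanting.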